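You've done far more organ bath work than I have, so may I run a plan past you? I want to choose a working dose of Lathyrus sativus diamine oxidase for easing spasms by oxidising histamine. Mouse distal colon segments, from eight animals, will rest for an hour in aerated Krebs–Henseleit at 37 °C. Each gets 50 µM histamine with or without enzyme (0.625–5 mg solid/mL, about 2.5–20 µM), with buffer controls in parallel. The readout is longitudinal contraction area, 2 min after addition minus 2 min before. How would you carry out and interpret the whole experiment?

The classic histamine assay relies on guinea pig ileum, which is very sensitive and fairly quiet at rest. Mouse colon responds more weakly and contracts spontaneously, so your response must stand clear of that background. Your high histamine concentration, baseline subtraction and parallel buffer controls suit this tissue, and the first few segments will show how much range you have.

The method also assumes small, clean drugs, whereas you are adding milligrams of protein per millilitre. Vigorous bubbling could produce foam that disturbs the thread, but gentle, consistent gassing should keep this manageable, and enzyme-only additions will reveal any artefact.

I also considered whether peroxide from the reaction could contract the muscle and hide some relief. It cannot exceed about 50 µM, appears only as histamine disappears, and is consumed by the tissue. To reverse your conclusion it would have to rival the histamine it replaces within two minutes, which is unlikely. One comparison with catalase at the top dose is enough to check.

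I would go ahead. Mount the segments at a consistent tension of about 1 g, wash during the hour's rest, and spread the doses across segments from each mouse. Add enzyme at a fixed interval before histamine, letting the baseline settle, and finish with carbachol after washout to confirm contractility. Subtract the buffer response from each change in area, then express inhibition relative to that animal's histamine-only response.

Expect inhibition to rise with dose and level off, since 2.5–20 µM enzyme needs only about 20 to 2.5 turnovers to clear the histamine. Choose the lowest dose near the plateau that leaves baseline activity and the carbachol response intact, and record it in activity units with the contact time so that it transfers between batches.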